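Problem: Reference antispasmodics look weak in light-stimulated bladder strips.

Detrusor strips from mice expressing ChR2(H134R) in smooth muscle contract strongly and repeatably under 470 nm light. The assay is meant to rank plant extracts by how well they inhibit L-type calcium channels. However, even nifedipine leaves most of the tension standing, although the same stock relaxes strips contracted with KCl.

The light is probably too strong. Brightly lit ChR2 appears to admit enough calcium to bypass L-type channels, and it also alkalinizes cells. That explanation rests on arterial work, with calcium entry inferred from drug responses, so test your strips.

Record plateau tension across about 0.01 to 7 mW/mm², with and without 1 µM nifedipine. At each intensity, calculate 1 − T(nifedipine)/T(control). Rank extracts below the highest intensity where this reaches 0.95, accepting weaker contractions. Go above 0.1 mW/mm² only after confirming that intracellular pH holds steady.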